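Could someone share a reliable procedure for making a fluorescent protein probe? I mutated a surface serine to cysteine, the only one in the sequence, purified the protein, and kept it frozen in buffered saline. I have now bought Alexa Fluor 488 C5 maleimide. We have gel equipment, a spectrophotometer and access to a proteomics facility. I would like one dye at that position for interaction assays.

Best answer: Above all, prove that the cysteine is free before adding dye. During storage it can form a disulfide dimer, which TCEP sometimes fails to split. Maleimide given enough time will label lysines and the amino terminus instead, and that product can still show binding that unlabeled protein reverses.

1. Run untreated and reduced samples on SDS-PAGE without reductant in the loading buffer. Look for a band at double the monomer mass. Begin with 10 mM DTT for 30 minutes at room temperature, and adjust time or concentration if dimer persists. TCEP resistance rests on limited evidence, so include a TCEP lane and use it if it works.

2. Treat the whole batch under conditions that gave essentially complete conversion to monomer. Proteins with essential native disulfides may need milder treatment.

3. Desalt thoroughly, as DTT reacts with the dye, and continue at once before the thiol reoxidizes.

4. Incubate with five moles of dye per mole of protein for two hours at room temperature near pH 7.4, then remove unreacted dye. Process the original serine version alongside, which should pick up almost nothing. If incorporation is low, go back to the reduction and desalting steps without adding dye or time.

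5. Calculate molar dye concentration as absorbance at 493 nm divided by (72,000 M⁻¹ cm⁻¹ × path length in cm), first subtracting any heme contribution. Divide by protein concentration and expect about one. A fluorescent dimer that DTT separates signals dye somewhere other than the cysteine.

6. Ask the facility for a tryptic digest with tandem mass spectrometry, because intact mass reveals only the number of dyes. Have them search cysteine, lysine and the amino terminus for +698.099 Da and the hydrolyzed adduct at +716.110 Da. Accept the probe when the cysteine is the only labeled site.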